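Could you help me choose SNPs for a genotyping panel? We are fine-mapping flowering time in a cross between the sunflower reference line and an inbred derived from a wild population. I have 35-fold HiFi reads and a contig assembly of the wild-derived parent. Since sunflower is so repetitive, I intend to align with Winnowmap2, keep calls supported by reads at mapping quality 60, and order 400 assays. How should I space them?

Your wild-derived parent probably carries a lot of repetitive DNA that the reference lacks. Reads from it settle on related repeats, even at mapping quality 60, and create clusters of false SNPs that would waste assays. Settle that before spacing anything.

Begin with minimap2. In divergent plants, expect Winnowmap2 to give less accurate small-variant calls, although the two tie in humans. The evidence is thin and rests on truth sets that may favor minimap2, so try both.

Align your contigs to the reference with minimap2's asm5 preset, or asm20 if divergence is high, and treat variants in one-to-one regions as truth. Score both call sets there by precision P, recall R and F1 = 2PR/(P+R).

Then simulate 10-fold and 30-fold reads from your contigs. Call variants from all of them, and again from only those with over half their bases originating in one-to-one regions. If precision rebounds, misplaced reads are contaminating your candidates.

Choose SNPs supported by both the assembly and the reads, and spread those across your interval.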